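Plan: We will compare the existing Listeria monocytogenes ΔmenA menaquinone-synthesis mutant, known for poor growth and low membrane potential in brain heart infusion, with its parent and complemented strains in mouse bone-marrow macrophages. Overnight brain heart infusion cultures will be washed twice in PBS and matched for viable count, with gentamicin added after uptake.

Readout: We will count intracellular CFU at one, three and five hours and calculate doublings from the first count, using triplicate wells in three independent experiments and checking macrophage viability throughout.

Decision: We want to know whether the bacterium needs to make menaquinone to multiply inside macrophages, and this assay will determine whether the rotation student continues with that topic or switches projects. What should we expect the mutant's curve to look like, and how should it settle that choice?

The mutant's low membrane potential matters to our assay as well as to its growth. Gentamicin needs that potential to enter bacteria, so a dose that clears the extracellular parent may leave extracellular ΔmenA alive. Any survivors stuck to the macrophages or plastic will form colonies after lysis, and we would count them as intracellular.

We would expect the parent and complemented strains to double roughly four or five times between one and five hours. Are so few generations enough to expose a missing cofactor? Extracellular survival is easily checked by testing gentamicin on each strain without macrophages, but even perfect counts would not tell us what the mutant brought in with it. Any menaquinone acquired overnight from the infusion will stay in its membrane after washing, be reused, and pass to its daughters. Its broth defects show only that it has too little for that environment, and we do not know how much it needs inside a cell. It may well multiply normally for our entire window before running short.

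The student should therefore keep the topic until we have tested depleted cells. We will prepare the strains in defined medium with just enough menaquinone to give a viable mutant culture, alongside amply supplemented cultures, and assay them with and without menaquinone added back. If depletion reveals a defect that the supplement rescues, the project is worth pursuing. Only continued normal multiplication after depletion would support calling this step dispensable and moving on.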